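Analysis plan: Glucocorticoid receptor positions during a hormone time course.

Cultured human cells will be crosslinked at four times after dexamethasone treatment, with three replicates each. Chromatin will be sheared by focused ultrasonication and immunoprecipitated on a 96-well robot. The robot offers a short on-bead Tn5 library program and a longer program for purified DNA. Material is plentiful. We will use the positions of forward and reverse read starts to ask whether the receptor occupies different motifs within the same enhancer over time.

We will use the purified-DNA program and ligate adapters to the sonicated ends. Those ends flank the crosslink, placing forward 5′ ends to its left and reverse ends to its right. On-bead tagmentation might seem to cut closer to the receptor, but it can put both strands' ends on both sides, favor longer fragments and add sequence bias. Automation does not change that chemistry, and neither extra enzyme nor correction for the 9 bp duplication restores strand separation.

1. We will shear all samples consistently toward short fragments, because the breakpoints set the resolution.
2. After immunoprecipitation, we will elute, reverse crosslinks and purify. We will then end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR.
3. We will remove adapter dimers while preserving short inserts, using a gel if necessary, and sequence paired-end to measure insert sizes.
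4. In a pilot, we will plot each strand's 5′ ends around strong, isolated motifs in both 200 bp and 2 kb windows, since the narrow view hides shoulders. We expect broad forward-left and reverse-right lobes, up to about one insert length apart.
5. After background subtraction, we will calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). Values near 1 indicate clean separation, and 0.5 indicates complete mixing.
6. For each library, we will estimate the lobe separation d, shift forward ends right and reverse ends left by d/2, smooth and take summits.
7. We will set the motif assignment tolerance from summit-to-motif distances and replicate agreement. Candidates closer together than this will be reported as unresolved, with no switch claimed between them.

The evidence against tagmentation comes from a few yeast factors and gives no general figure for the added error, so we will measure our own precision. Any older tagmented libraries with mixed strands will be analyzed by fragment-coverage summits, with their error measured separately. Near-base resolution would require a method such as ChIP-exo.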